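# Ventricular BrdU and AraC can miss lateral brain regions

In rats, BrdU and AraC infused into the lateral ventricle work near the ventricles but miss the medial amygdala, according to bench experience. Expect BrdU to label abundant periventricular cells but few or none in lateral regions. Expect AraC to lower periventricular counts but leave medial amygdala counts about unchanged. Putting both in one minipump can therefore wrongly suggest that a lateral region has no new cells, or that they have no function.

The likely reason is that the drugs reach effective levels only near the ventricles. For a lateral target, your best bet is to inject BrdU systemically and assume that ventricular AraC misses it.

Systemic BrdU is workable in the medial amygdala, though not shown to be better side by side, so differences in dose or age could contribute to the contrast between routes. General practice is 50–200 mg/kg intraperitoneally once daily throughout the treatment window. Inject all groups, use the lowest dose that gives reliable counts without impairing growth, and treat counts as relative.

Anyone planning to use AraC on a lateral target needs a check first. Give systemic BrdU to a few AraC and vehicle animals at your intended age, dose and duration, then count the target and a periventricular positive control. For each region, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).

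Proceed if the target count falls. If neither falls, examine the pump, dose and sample size. If only the periventricular count falls, that regimen cannot test what the target's new cells do. Local infusion is then the first thing to try, and you must confirm that it lowers the target count.

Co-infusion remains appropriate for periventricular nuclei. A workable regimen is 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h for 28 days. Expect AraC to lower counts by roughly a third in puberty and four-fifths in adults, although the age difference is uncertain. Several nuclei are affected together, so functional changes cannot be assigned to just one.

That regimen holds for the anteroventral periventricular and rostral suprachiasmatic nuclei of pubertal and young adult female Sprague Dawley rats. Poor lateral labeling occurs even with four weeks of infusion during puberty. The AraC failure applies to the medial amygdala, where a modest effect remains possible. Check before relying on ventricular delivery in other lateral regions or species, or at other ages, doses or durations.

By default, label lateral targets with systemic BrdU, and demonstrate knockdown in the target itself before interpreting any AraC result.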